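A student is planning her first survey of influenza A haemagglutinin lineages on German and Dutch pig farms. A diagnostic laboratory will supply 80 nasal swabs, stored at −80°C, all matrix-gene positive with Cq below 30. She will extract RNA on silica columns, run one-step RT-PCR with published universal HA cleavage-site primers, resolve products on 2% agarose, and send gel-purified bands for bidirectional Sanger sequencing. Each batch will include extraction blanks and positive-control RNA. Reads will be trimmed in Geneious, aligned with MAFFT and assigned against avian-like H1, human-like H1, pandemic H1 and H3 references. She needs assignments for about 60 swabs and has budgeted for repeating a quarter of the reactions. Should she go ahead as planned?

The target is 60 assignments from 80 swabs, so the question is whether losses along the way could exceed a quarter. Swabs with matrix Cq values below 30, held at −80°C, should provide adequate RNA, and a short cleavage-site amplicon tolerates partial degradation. Adequate RNA helps only if the primers bind, however, and HA varies far more than the matrix gene. Across which viruses were these primers shown to be universal? Such sets are usually validated mainly on avian strains, while European swine lineages have had decades to accumulate changes, including silent ones under conserved protein sequence. Nothing in the plan establishes a match, and the positive control vouches only for its own strain.

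Mismatches would make related viruses fail together, even at low Cq, and twenty identical repeats would rescue few. There is thus a real risk of falling well short of 60, with the successes biased towards whichever lineage fits best.

She should change the primers before using the swabs. Working from recent regional alignments, she should pool one pair for each of the four lineages, giving products of roughly 200 bases, and confirm amplification on known RNA from each.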